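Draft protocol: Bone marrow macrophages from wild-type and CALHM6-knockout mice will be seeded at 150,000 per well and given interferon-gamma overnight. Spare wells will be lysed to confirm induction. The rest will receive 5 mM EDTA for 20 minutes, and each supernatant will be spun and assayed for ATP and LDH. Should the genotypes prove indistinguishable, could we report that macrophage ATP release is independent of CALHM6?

Comments: Most readers will fear that EDTA detaches or damages cells, but your spin removes floaters and LDH will expose leakage.

The larger gap lies between confirming synthesis and measuring something that happens at the cell boundary. Proteins often complete that trip only under certain conditions, and otherwise sit idle along the way. In darkened leaf cells, a chloroplast membrane protein can enter the organelle yet stop short of its membrane, probably because insertion depends on a gradient generated by light.

Your primed macrophages probably hold CALHM6 internally too, pending recruitment to the surface. The assay would then understate its contribution, and your report would exclude a pathway that these cells do use.

Brief chelation suits CALHM1, but expect no detectable CALHM6-dependent release from it, however strong the induction. Please revise as follows.

1. Start with resting cells at matched densities, in ordinary medium with normal calcium and magnesium and no chelator.
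2. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together. The last limits ATP breakdown during slow release.
3. Give unstimulated wells of both genotypes ARL 67156 alone.
4. Incubate for three hours at 37°C without washing, then measure LDH and read ATP against nanomolar standards in matching medium.
5. Report CALHM6-dependent release as the stimulated increase in wild type minus that in knockout.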